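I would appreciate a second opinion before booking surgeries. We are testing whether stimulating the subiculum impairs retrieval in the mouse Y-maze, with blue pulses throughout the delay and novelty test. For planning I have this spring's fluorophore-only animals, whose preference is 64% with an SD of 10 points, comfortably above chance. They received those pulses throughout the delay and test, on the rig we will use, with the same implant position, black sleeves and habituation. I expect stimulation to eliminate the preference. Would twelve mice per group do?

Yes, twelve is reasonable. I would worry if your baseline came from mice illuminated only during sampling, because shifting light into the delay and test can itself leave controls near 50%, possibly by distracting them. Your spring animals already had the intended illumination and kept their preference. You can use their figures directly, with no further pilot.

Eliminating the preference would produce a difference of 64 − 50 = 14 points. The usual approximation for 80% power at a two-sided 5% level is 16 times the variance divided by the squared difference. That gives 1,600/196, or nine mice per group after rounding up. Twelve leaves some room for poor expression or lost implants, although a partial deficit would require more.

Book the surgeries, keep the sleeves, habituation and pulse settings unchanged, and run new controls alongside the opsin mice. At analysis, verify that those controls favour the novel arm, then make your planned comparison. A drop confined to the opsin group can be attributed to the neural stimulation.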